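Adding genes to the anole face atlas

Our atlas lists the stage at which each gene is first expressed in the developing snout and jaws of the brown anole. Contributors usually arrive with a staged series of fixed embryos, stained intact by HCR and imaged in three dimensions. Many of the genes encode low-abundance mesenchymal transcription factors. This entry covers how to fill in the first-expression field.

1. Freeze unfixed heads in OCT, cut serial 12–20 µm sections, fix on the slide, and run HCR. Whole mounts can miss weak early expression and put genes in the wrong order.
2. Section progressively younger stages until the region is negative, including those blank in whole mount. Neither additional probe nor bright trunk staining confirms facial absence.
3. Require signal above no-probe controls in adjacent sections of several embryos, to exclude background.
4. Record the preparation with each date. The effect is unverified in anoles, so compare both preparations at matching stages.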